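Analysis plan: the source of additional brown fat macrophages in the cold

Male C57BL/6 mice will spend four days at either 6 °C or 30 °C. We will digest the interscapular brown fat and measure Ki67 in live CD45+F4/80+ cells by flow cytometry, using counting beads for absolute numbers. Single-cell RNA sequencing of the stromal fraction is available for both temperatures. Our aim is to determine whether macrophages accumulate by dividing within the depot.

The proposed gate relies on F4/80, which also marks monocyte-derived dendritic cells. These expand to roughly half of brown fat dendritic cells after four cold days. Proliferation transcripts lie mainly in them and in type 1 dendritic cells, so Ki67 could rise in this gate while macrophages barely divide. We will therefore establish identity before origin.

1. We will exclude eosinophils and monocytes, then define macrophages as CD64+MerTK+. Among the remainder, CD11c+MHCII+ cells will count as dendritic cells, with CD11b and CD209a identifying the monocyte-derived subset. MHCII alone would also capture resident macrophages.

2. In the sequencing data, we will overlay Adgre1, which encodes F4/80, with Mki67, Top2a and Birc5. We will distinguish monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb).

3. For every mouse, we will record each subset's count per depot, share of the F4/80+ gate (w) and cycling fraction (p). The pooled fraction is P = Σ(w × p), and each subset supplies w × p / P of the cycling cells.

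4. We will back-gate Ki67+ events onto the identity markers and confirm them with a two-hour EdU pulse before collection on day four.

We will claim cold-induced macrophage proliferation only if labelling rises after dendritic cells are excluded. Samples lacking the identity markers will be reported as "F4/80+ myeloid cells". Isotype controls cannot resolve the issue because the staining is real, and monocyte fate mapping alone cannot because monocytes produce both cell types.

We expect recruitment to explain most macrophage accumulation. That expectation is inferred from transcripts in one depot at one cold time point, without flow confirmation or tracing, so some macrophage division remains possible.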